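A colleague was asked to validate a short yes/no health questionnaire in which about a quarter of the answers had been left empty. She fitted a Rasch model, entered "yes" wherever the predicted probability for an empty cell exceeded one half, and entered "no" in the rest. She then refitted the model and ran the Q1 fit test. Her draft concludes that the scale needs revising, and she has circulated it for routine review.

The draft cannot support its conclusion. With this much missing, her procedure could fail a perfectly valid scale more often than not, even if people skipped questions entirely by chance. Among respondents with a 70% chance of agreeing, three in ten should disagree, but her rule makes them all agree. Q1 detects this excess regularity within score groups, and estimating the parameters again does not remove it.

She should restore the blanks and use marginal maximum likelihood, letting each person contribute the items they answered. That brings false alarms far closer to the stated level, with a modest excess that makes a second fit check on complete cases worthwhile.

If she needs filled cells, she should compute p = 1/(1 + exp(δ − θ)) from difficulty δ and ability θ, entering "yes" when a uniform random number between zero and one falls below p. Only people who answered over half the items qualify, and the rest keep their observed answers. Reported difficulties should come from the unfilled data. No item should go until she has run her whole procedure on simulated Rasch data with similar gaps.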